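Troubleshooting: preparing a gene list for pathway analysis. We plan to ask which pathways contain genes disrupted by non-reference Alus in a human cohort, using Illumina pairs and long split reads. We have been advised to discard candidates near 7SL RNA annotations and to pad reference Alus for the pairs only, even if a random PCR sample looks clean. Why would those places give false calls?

The causes are unsettled. Human candidates near 7SL are often false, an observation from PCR of gene-interrupting calls with no matched comparison. Alu derives from 7SL, so 7SL reads may match the Alu consensus. Alternatively, multicopy loci may attract mismapped or chimeric reads, which could leave similar errors elsewhere. Excluding the neighborhood removes the calls near 7SL either way.

Pairs flanking reference Alus mimic insertions, judging from alignments rather than error counts. The tails of the fragment length distribution may explain this, and split reads do not depend on that distribution.

Mask one fragment length around reference Alus for pairs, and require two pooled fragments at each breakpoint. Leave long split reads unmasked, requiring one across either breakpoint. Merge within 100 bp, favoring split-read positions. Then drop everything within 200 bp of 7SL, which RepeatMasker classes as srpRNA and an Alu mask therefore misses.

Random PCR easily overlooks a small false class that could distort a short gene list. Test the gene-interrupting survivors separately, and run the pathway analysis on the confirmed genes.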